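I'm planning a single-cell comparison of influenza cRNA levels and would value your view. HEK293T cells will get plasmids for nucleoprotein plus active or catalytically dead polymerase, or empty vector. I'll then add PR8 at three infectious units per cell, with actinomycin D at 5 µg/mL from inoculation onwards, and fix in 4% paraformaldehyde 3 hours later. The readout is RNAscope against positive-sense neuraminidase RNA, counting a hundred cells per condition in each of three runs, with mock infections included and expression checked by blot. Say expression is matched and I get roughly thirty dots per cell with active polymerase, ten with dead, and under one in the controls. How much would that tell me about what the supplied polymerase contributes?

The first thing I'd weigh is that your probe sees neuraminidase mRNA as well as cRNA. However, actinomycin D at that dose strongly suppresses the host transcription on which viral mRNA synthesis depends, and infected empty-vector cells would reveal both leakage and nonspecific binding. Under one dot is far too little to explain ten. Active polymerase could generate extra templates for residual transcription, but explaining twenty additional dots would take more than a twentyfold rise in that background, which seems unlikely in three hours.

The other consideration is that dots reflect both synthesis and survival. Incoming viral ribonucleoproteins make cRNA with their own polymerase, but it is degraded unless free polymerase and nucleoprotein package it. Dead polymerase can still do that, so your comparison separates the two contributions reasonably well.

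Your result would therefore support two roles. The ten dots show that supplied polymerase, together with nucleoprotein, allows cRNA to accumulate without being catalytically active, consistent with stabilising what the incoming virus makes. The rise to thirty shows that its catalytic activity adds roughly threefold, most likely by copying cRNA into new vRNA that templates further cRNA. I'd describe this as stabilisation plus amplification, without implying that the supplied enzyme copies incoming genomes directly.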